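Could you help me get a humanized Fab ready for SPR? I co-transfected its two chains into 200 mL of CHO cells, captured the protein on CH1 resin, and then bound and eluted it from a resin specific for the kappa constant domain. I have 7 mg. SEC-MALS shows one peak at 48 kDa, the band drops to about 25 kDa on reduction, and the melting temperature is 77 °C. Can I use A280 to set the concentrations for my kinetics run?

Yes, A280 is appropriate for this preparation.

The concern with co-expressed Fab is that certain heavy-chain fragments (Fd, or VH-CH1) are secreted paired with themselves. After CH1 capture alone, these homodimers can pass for Fab by size, gel pattern and melting temperature, and they inflate the apparent active concentration. Your protein was also bound and eluted through its kappa constant domain, which an Fd homodimer lacks. Your two columns together select molecules carrying both chains, and 48 kDa fits one of each. You can therefore follow the ordinary plan.

1. Exchange the Fab into running buffer, so that buffer mismatch does not cause jumps in the sensorgrams. Spin it briefly to remove any particles.
2. Calculate the molar extinction coefficient from the mature sequences of one Fd and one light chain, including their disulfides.
3. Read A280 against the same buffer, within the linear range of the instrument. Divide the absorbance by the product of the extinction coefficient and the path length to obtain the molar concentration.
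4. Immobilize the antigen at low density to limit mass transport effects, and prepare a reference surface.
5. Inject at least five Fab concentrations, spanning roughly one tenth to ten times the expected KD. Include buffer blanks and repeat one concentration to check that the surface is stable. Allow enough dissociation time to see a clear decline.
6. Subtract the reference and blank signals, and fit all the curves together to a 1:1 model. Inspect the residuals and confirm that the fitted maximum response is plausible for the amount of antigen on the surface.
7. Report the association rate, the dissociation rate and KD = koff/kon, stating that concentrations came from A280.

Store the remaining Fab in single-use aliquots so that repeat runs start from the same material.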